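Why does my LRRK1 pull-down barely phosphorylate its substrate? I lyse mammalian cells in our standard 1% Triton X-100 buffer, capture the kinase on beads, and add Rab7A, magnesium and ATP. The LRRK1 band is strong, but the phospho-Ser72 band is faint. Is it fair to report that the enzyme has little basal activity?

That report could blame the enzyme for a loss caused by your buffer. Triton recovers LRRK1 normally but leaves it weakly active. Lyse in 0.3% CHAPS or 1% digitonin and wash without Triton, which keeps activity closer to that of recombinant LRRK1. The evidence is limited, so compare matched lysates against a recombinant benchmark, calculating (phospho-Rab7A / total Rab7A) / LRRK1 signal. Keep Triton for direct blots of cellular phospho-Rab7A, because the milder detergents extract only about half as much Rab7A.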